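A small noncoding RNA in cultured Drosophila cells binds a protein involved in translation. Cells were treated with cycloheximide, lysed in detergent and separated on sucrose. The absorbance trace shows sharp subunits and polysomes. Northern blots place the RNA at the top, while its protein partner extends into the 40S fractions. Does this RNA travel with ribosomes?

A gradient records only contacts that survive preparation. Roughly, observed bound share = cellular bound share × surviving fraction. Dilution discourages rebinding, so survival falls as exp(−kt) for dissociation rate k and handling time t. A contact lasting minutes vanishes over hours, while stable ribosomes still give a beautiful trace. Separation from the partner suggests such a loss.

Cross-linking preserves only the contacts it captures, so mild fixation can still miss most of them. More formaldehyde captures more, until cells resist lysis. Hence you should titrate upward on RNA retention and open the cells by sonication, which fixed polysomes survive.

1. Give cells 100 µg/mL cycloheximide for 5 minutes, and keep it present.
2. Fix in serum-free medium for 10 minutes at room temperature with 0, 0.5, 1 and 2% methanol-free formaldehyde, plus one higher dose. You may well need 2%.
3. Add glycine to 100 mM and promptly wash in cold PBS.
4. Resuspend in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors. Add Triton X-100 and deoxycholate to 0.5% each.
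5. Sonicate on ice, five times for 10 seconds at about 30% output.
6. Clear cold for 10 minutes, filter at 0.45 µm and run on 10–50% sucrose.
7. Combine 400 µL of each fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Digest with 0.4 mg proteinase K for an hour each at 42°C and 55°C, then purify RNA.
8. Divide target signal at 40S and heavier by its total. Take the dose where this plateaus, or the highest allowing efficient lysis. Accept broader peaks, assigning them by rRNA.

Check that the partner follows the RNA while eIF3 stays at 40S, and confirm by an unfixed pulldown. These conditions rest on one RNA in one cell line, so your titration decides. Because capture is incomplete and can include bystanders, report comigration rather than occupancy.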